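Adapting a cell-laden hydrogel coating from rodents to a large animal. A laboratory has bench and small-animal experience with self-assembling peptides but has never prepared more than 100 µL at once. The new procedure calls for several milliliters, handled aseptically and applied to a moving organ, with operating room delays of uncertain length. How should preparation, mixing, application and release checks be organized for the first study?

I would keep the peptide and cells separate until the surgeon is ready, then mix small batches on demand, so delays never act on a setting gel.

Prepare sterile peptide aliquots beforehand, centrifuged to remove bubbles, with enough material for a full backup dose. Hold cells in a compatible medium and validate that hold for perhaps four hours. Wash them into your mixing solution shortly before use. Isotonic sucrose delays assembly, while salts start it.

Keep your rodent concentrations and dose by area: 20 cm² at 1 mm thick needs 2 mL, plus about 25% for losses. Start with 1 mL batches, passed gently between connected Luer lock syringes about ten times. A static mixer is better if gelation takes seconds.

If you use PuraMatrix, don't neutralize it beforehand, since it clumps and cell survival falls. Mix peptide in 10% sucrose equally with cells in Hanks' balanced salt solution, to 0.8 to 1.0% final. Mesenchymal stromal cells tolerate this acidic mixture for an hour. For other cells or acidic peptides, keep acid contact brief until tested.

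Blot the surface and apply thin layers through a wide, soft cannula, keeping the target horizontal. Use a tissue stabilizer or temporary rim if it runs. Confirm retention before closing, and an hour after closure in a pilot animal, since bench adhesion can mislead.

Release on cell count, viability (typically at least 80%), endotoxin, Gram stain and a test gel, with sterility cultures read later. Keep leftover mixture for pH and live/dead staining.

Before the first animal, rehearse three times at full volume on warm, wet, moving abattoir tissue, including a deliberate delay. Compare the first and last portions for cell distribution, and set a firm discard time.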